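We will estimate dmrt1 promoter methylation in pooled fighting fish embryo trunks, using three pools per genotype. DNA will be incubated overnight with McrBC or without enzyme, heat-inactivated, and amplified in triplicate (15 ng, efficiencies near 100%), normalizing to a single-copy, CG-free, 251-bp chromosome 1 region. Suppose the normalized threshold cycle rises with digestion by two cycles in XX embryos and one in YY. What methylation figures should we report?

McrBC cuts DNA bearing pairs of methylcytosines, each preceded by a purine, so only uncut templates amplify. Loss of the reference during overnight digestion would make us underestimate methylation, but fish methylation is almost entirely at CG sites, and this region has none. It should remain essentially intact, and any general effect on amplification would be shared with the target and largely cancel.

At near 100% efficiency, the methylated fraction is 1 − 2^(−ΔΔCt). We will therefore report about 75% for XX and 50% for YY, with the variation among each genotype's three pools. These figures represent the proportion of promoter copies methylated enough to be cut.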